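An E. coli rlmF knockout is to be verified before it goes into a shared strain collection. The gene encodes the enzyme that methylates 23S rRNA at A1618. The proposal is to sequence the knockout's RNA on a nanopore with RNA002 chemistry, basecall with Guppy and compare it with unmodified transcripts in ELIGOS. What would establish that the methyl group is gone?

Require a reliable A1618 call in the parent before interpreting the knockout. The reason follows from how calls arise.

ELIGOS reports excess basecalling errors relative to unmodified RNA, so a call needs both a modification and a detectable disturbance. Let d be the probability of calling a methylated site at your depth. Ignoring false positives, silence has probability 1 − d if methylation remains and 1 if it is lost. Silence therefore multiplies the odds of loss by 1/(1 − d). When d approaches zero, you learn nothing.

In one wild-type strain at least, this pipeline calls A2030 but misses methylated A1618. Findings vary among laboratories, so assess d locally. Downsample each identically processed parent replicate to the knockout's depth, at least 20 reads, and test each separately against the unmodified control. Demand a call every time, unexplained by neighbours within 10 nucleotides.

Passing makes absence a candidate loss, while failing leaves it undetermined. Both outcomes need another assay, such as SELECT qPCR, which detects A1618, though narrowly. Hold the deposit until SELECT distinguishes parent from knockout.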